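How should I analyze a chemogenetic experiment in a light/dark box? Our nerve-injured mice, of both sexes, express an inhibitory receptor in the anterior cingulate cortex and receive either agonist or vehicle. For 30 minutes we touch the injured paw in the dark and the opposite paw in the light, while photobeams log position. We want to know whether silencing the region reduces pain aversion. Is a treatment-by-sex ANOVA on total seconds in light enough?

No, because silencing can only reduce avoidance that would otherwise develop. This task can succeed in males and fail in females under identical settings, and your ANOVA may never notice. A mouse that starts low and climbs can have the same total as one that stays flat.

Re-export the beam data as percent time in light per five minutes, plot each animal, and take the final bin minus the first. Then look at vehicle males and vehicle females separately. Each group should mostly occupy the dark but drift toward the light. Check the average change, its confidence interval and how many mice share it.

Wherever that holds, estimate the agonist-versus-vehicle difference in change, with an interval. Wherever it does not, show the curves and label the result inconclusive. Otherwise you could claim a male-specific circuit when the task simply failed in females. Merge the sexes only if both pass and respond similarly.

Also check crossings for sedation and withdrawal thresholds for sensory effects. Female failure is sparsely documented, so let your own controls decide.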